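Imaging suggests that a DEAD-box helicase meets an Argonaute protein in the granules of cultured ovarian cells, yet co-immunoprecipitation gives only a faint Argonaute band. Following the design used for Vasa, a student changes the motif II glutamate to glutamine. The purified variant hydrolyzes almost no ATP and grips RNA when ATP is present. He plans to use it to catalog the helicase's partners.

**Do his assays establish that the variant traps proteins?**

They do not. An E→Q helicase can clamp RNA yet recover less partner than wild type, possibly because its conformation changes. He should adopt it only if it wins a direct comparison.

**What should he try first?**

He should lyse cells expressing full-length wild type in buffer containing 1 mM EDTA, adding neither magnesium nor ATP. He should bind for an hour at 4°C and wash three times, always with EDTA. Hydrolysis needs magnesium, so removing it may preserve complexes that formed normally. This has support from few helicases and is unsuitable for metal-dependent complexes.

**How should he choose the final conditions?**

He should compare EDTA, 5 mM magnesium acetate, and magnesium plus ATP or AMP-PNP. For each, he divides the Argonaute signal by recovered bait and checks enrichment over a negative control. The best buffer serves for Argonaute, but his catalog needs samples both with and without nucleotide, which some partners require and others cannot tolerate.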